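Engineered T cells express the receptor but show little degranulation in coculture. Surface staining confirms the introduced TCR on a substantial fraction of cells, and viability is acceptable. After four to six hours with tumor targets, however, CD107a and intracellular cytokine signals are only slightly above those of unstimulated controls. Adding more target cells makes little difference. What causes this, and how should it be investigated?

Most likely the targets display too little peptide-HLA, which adding more cells won't fix. Compare unpulsed targets, targets pulsed with 1 µM peptide, and plate-bound anti-CD3, gating on transduced cells.

1. If pulsing rescues the response, check antigen expression and try 48 hours of IFN-γ pretreatment or antigen-transfected targets. Titrate the peptide too, since low avidity may call for a better TCR. Before replacing it, try an unrelated, HLA-matched line with high antigen, as one antigen-positive line may present your epitope poorly.
2. If only anti-CD3 works, suspect missing HLA, TCR mispairing or CD8 dependence. Verify the target allele and multimer binding on CD8 cells. Murine constant regions or endogenous TCR knockout improve pairing.
3. If everything is weak, suspect the assay or overstimulated cells. Include anti-CD107a from the start, add monensin and brefeldin A after an hour, and rest effectors without beads for 48 hours beforehand. Failing that, transduce fresh cells.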